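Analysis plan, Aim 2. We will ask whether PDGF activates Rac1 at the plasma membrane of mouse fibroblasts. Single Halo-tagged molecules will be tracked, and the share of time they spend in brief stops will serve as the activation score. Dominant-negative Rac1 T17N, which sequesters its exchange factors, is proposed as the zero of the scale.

T17N must first qualify as a baseline. The analogous KRAS S17N, although inactive, stops more than oncogenic KRAS in EGF-stimulated SW48 cells, though laboratories' findings vary. If binding to a frequently trapped activator is responsible, T17N could behave similarly and mask activation. We will therefore track T17N, wild-type and active Q61L at matched expression, in about 20 starved cells each, before and after PDGF. Should T17N clearly exceed starved, unstimulated wild-type, that wild-type condition will become our zero, and we will confirm activation by Rac1-GTP pull-down.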